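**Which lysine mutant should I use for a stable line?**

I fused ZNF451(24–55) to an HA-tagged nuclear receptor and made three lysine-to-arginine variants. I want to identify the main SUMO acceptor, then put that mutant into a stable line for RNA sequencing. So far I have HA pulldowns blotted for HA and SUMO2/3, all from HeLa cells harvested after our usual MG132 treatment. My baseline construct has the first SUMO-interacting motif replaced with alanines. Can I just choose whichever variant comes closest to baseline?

Get a set of blots without MG132 before choosing. Blocking the proteasome can suppress modification by this module, probably by tying up free SUMO2/3 on other proteins. With weaker signals, partial and complete loss can look alike, and you could build the wrong line.

Your baseline also needs both motifs mutated. With one left intact, the module can still modify its target in cells and even affect transcription.

Express the constructs for 24 to 48 hours alongside a noncleavable receptor-SUMO2 standard. Harvest into cold buffer containing 20 mM N-ethylmaleimide and pull down HA. For each lane, calculate R = SUMO2/3 signal ÷ HA signal, then divide by the standard's R. That approximates the modified fraction, though multiple SUMOs per receptor inflate it. Pick the variant showing the largest reproducible drop from the intact fusion toward the double mutant.

Experience with MG132 is mixed across labs, and a receptor that is degraded after SUMOylation might benefit from it. Check by running your intact fusion with and without the drug on the same gel.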